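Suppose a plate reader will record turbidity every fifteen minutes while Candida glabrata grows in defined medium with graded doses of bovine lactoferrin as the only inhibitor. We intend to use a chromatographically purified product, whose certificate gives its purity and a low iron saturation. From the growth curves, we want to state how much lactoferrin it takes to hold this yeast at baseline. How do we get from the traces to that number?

Each trace records the response to everything in the dissolved product. The lowest dose that keeps a trace flat through a fixed reading time is that product's minimum inhibitory concentration, or MIC. Frequent readings describe the response in detail, but cannot show whether another product would behave alike.

To generalise from the certificate, we would need purity and vacant iron sites to determine the MIC. Vacant sites do matter, since loading an active powder with iron removes its measurable effect. Yet in MIC assays, very pure material can need about eight times the dose of dairy powder after identical iron removal. Nobody knows why. The MIC therefore depends on both iron and source, and we must change one at a time to separate them.

First, run your lot beside another source, preferably one known to inhibit, with the same inoculum, medium and reading time. If both MICs are measurable and match within replicate scatter, report the value with its lot number.

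Otherwise, where they clearly differ, divide each product in three. Keep one part untreated. Deplete another by dialysing for 24 hours against pH 3 citrate and 24 hours against water. Load the third with ferric nitrilotriacetate, two irons per protein, for 1 hour at pH 7.4, then dialyse against water for 48 hours.

Dialysis can dilute the stocks, so measure protein again before dosing. Measure iron by ICP-MS. With two sites per molecule, fractional saturation is moles of iron divided by twice the moles of protein.

Now record curves for all six preparations together. Differences within a product give the iron effect, and the difference between depleted products gives the source effect. If the weaker product catches up on depletion, iron is implicated. If it lags at similarly low saturation, something else differs, and the traces cannot name it.

Report the inhibitory dose for each named lot, and work from the value measured for yours.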